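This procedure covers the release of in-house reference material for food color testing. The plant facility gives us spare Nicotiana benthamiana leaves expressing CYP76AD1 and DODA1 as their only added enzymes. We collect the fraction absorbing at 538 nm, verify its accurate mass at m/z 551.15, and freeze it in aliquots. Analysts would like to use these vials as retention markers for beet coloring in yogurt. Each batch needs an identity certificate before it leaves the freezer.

1. Treat the batch as probable gomphrenin I. Without an added glucosyltransferase, this plant seems to glucosylate betanidin at position 6, whereas beet's betanin is glucosylated at position 5. Both pass our mass and absorbance checks.
2. Obtain independent standards of both isomers, because the supporting evidence is slim and proportions vary between harvests. Use beetroot for betanin and isobetanin, and gomphrenin I isolated from Gomphrena globosa flowers.
3. Run the standards and the batch on C18, using 2–22% acetonitrile in 0.1% aqueous formic acid across 20 minutes. Require separated standards, since a retention match otherwise proves nothing.
4. Spike one aliquot with betanin and another with gomphrenin I. Certify the compound that raises the peak without dividing it, because spiking controls for retention shifts caused by the sample.
5. Reject gomphrenin I batches as beet markers, since they would direct analysts to the wrong retention time.
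6. Request future leaves with a betanidin or cyclo-DOPA 5-O-glucosyltransferase included, because these should yield betanin with essentially no gomphrenin I.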